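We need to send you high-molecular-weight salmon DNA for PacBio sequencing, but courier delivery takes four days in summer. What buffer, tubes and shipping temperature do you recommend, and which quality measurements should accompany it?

Send the DNA in 10 mM Tris-HCl, pH 8.0, with 0.1 mM EDTA, in low-binding tubes, chilled with gel packs. Clean DNA tolerates four days well, even if the packs warm up towards the end. If it is already frozen, keep it that way on dry ice to avoid another thaw.

1. Aim for 3–5 µg per sample at about 50–100 ng/µL, which usually allows for quality control and a repeat HiFi library. Avoid plain water, mix gently with wide-bore tips and never vortex.

2. Use 1.5 mL DNA LoBind or equivalent tubes with secure caps. Label them, seal with Parafilm and cushion them inside a rigid container. Include a separate 10 µL aliquot for testing.

3. Pack for 2–8 °C in a thick insulated box, with padding between the frozen packs and the tubes so the DNA does not freeze. For dry ice, allow about 10–15 kg to cover a delay, and check that the courier accepts it.

4. Measure concentration by Qubit, sampling the top, middle and bottom of the solution. Readings that differ by more than about 20% suggest it needs longer to dissolve.

5. Report NanoDrop ratios, aiming for A260/280 of 1.8–2.0 and A260/230 of 2.0–2.2. A NanoDrop concentration well above the Qubit value suggests RNA or other contaminants, so treat with RNase and bead clean if needed.

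6. Include a Femto Pulse trace or pulsed-field gel image, ideally showing most DNA above 30–40 kb and little below 10 kb. A genomic TapeStation trace will reveal degradation, but sizes the longest fragments poorly.

Enclose a sample sheet listing IDs, volumes, buffer, tissue, extraction method and storage history. Dispatch on a Monday, avoid public holidays and email the tracking number, with any customs paperwork arranged beforehand. Keep a backup aliquot, and before shipping, hold a little at 37 °C overnight and compare it with chilled DNA on a gel. New smearing points to nuclease carryover, which calls for another cleanup.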